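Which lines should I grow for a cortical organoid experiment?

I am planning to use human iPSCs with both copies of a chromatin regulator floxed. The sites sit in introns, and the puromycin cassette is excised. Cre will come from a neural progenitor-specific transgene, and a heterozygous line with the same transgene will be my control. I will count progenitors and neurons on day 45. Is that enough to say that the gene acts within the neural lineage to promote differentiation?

Also grow the homozygous floxed cells without Cre, and the unedited parental line. Your heterozygous control has an untouched copy that could conceal a weak engineered allele. Your homozygous cells might then be short of protein from the stem cell stage onwards, and you would mistake the consequences for a neural requirement.

I cannot tell you that this happens in organoids. It does happen in mice with a particular floxed Lhx5 allele, which has your design features and still causes null-like brain defects without Cre. Its transcript remains detectable too, so don't settle for qPCR.

Differentiate all four lines side by side in several batches. Stain for the regulator early, while the progenitors are still present, and make the same day 45 counts in every line.

If the Cre-free homozygotes look parental in both assays, you can assign a defect confined to Cre-expressing homozygotes to deletion. If they are affected, confirm by PCR that the exon is still there, and count only further worsening as Cre's effect. If they are as bad as the knockouts, leave the neural-specific claim out of your paper.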